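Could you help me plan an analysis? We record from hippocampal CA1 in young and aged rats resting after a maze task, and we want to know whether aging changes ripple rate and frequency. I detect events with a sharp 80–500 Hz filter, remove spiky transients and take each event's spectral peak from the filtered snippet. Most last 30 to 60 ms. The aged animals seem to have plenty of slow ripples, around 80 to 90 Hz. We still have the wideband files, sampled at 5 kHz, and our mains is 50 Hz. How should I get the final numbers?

Your slow ripples sit right against the filter edge, which is where slower gamma bursts would appear after filtering. Events this short are spectrally wide, so a large one at 68 Hz can reach into your band however sharp the cutoff. It also looks nothing like a spike. Extra gamma in the aged rats could thus masquerade as more numerous, slower ripples.

The first two steps matter most.

1. Return to the wideband files and extract one second around each event. Use the filtered version solely to time the maximum of its Hilbert envelope.

2. Run a Stockwell transform on the raw segment, using a Gaussian window with a standard deviation of 1/f seconds at each frequency f. At the envelope maximum, find the high-frequency power peak over 60–500 Hz. Treat peaks above that range as possible artifacts.

3. Make sure the peak stands apart from slower rhythms. The lowest power between 40 Hz and the peak should be under 0.8 times peak power. The peak should also exceed half the power of the nearest local maximum below that dip. Both conditions must hold while the envelope is above half its height. These cutoffs have little validation and come from human recordings, so tune them on rat events you have inspected.

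4. Tally gamma (under 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz) separately per channel, noting any second peaks.

5. Draw a frequency histogram for every rat. A heap or cliff at 60 Hz calls for lowering the peak and trough floors, if mains noise permits. For doubtful events, measure the raw cycles, which are longer than 12.5 ms below 80 Hz.

6. Compare ages using each rat's gamma rate, ripple rate and median ripple frequency.

In human recordings, around a fifth of detections can fall below the band. Your fraction may be quite different, so report it for both age groups.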